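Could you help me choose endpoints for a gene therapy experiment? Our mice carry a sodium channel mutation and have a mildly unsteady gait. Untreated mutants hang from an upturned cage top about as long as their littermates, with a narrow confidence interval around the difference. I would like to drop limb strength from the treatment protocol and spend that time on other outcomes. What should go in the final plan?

Most people would trust that interval and drop strength. However, substantially weakened mice can match controls by holding still, hooking their hind paws and wrapping their tails, so precise hang times cannot exclude a large, treatable deficit.

Before fixing endpoints, score those behaviors on video. Also give both genotypes three 60-second trials on a 3 mm rod between posts, over padding. Record falls, hindquarter lifting and travel, counting arrival at a post as success. If mutants dangle and drop while controls travel, keep rod performance as an endpoint reflecting both strength and coordination.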